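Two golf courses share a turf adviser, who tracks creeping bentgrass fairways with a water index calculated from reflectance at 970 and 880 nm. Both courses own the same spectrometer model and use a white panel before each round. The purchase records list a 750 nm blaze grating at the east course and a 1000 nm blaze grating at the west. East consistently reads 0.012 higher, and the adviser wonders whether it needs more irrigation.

**1. Does the higher reading establish that the east turf is drier?**

It does not, because course and grating change together. Optical differences can bias this index even after panel correction. Overreading R970/R880 by a little over 2% would explain the whole gap, and would do so consistently.

**2. How can the adviser make the readings comparable?**

He should take both units to the same patches, ranging from well watered to dry, and record simultaneously with one panel and matched height, field of view and smoothing. He then graphs west minus east against the mean of each pair. A constant difference is added to the east records, while a trend requires a Deming slope and intercept. Patches withheld from the fit, ideally measured another day, should show corrected differences near zero. Any remaining course gap must exceed calibration and sampling uncertainty together.

**3. Could he borrow a correction from someone else?**

No, because the evidence is too limited to predict even its sign. Until he has his own pairs, he should base watering on independent measurements of turf and soil water.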